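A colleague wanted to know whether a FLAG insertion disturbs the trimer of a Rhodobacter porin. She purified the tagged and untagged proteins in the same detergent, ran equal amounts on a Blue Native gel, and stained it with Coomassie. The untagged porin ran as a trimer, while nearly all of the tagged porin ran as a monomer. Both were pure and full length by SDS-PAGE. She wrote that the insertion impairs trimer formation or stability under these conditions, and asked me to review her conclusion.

Native immunoblots show where antibodies bind, and binding can change with assembly state. Even a polyclonal serum can reveal a tagged monomer while overlooking its trimer, so a band missing from a blot calls for both protein and tag antibodies, plus a functional test. Here, however, she stained purified protein directly. Coomassie needs no epitope, and an abundant trimer would have appeared just as the untagged one did. Her reading stands without further controls. In this detergent, the tagged trimer forms poorly or comes apart more easily.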